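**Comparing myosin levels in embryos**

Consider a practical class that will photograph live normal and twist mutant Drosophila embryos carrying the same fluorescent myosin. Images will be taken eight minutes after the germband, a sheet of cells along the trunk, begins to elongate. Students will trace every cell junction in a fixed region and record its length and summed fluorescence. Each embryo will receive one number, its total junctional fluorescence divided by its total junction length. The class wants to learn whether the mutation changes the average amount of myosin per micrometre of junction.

The planned average answers this question directly. To see why, it helps to recall a related measurement that does cause trouble.

Myosin polarity describes how unevenly the protein is distributed around a cell. It is often projected onto the head-to-tail axis as A·cos(2δ), where A is its amplitude and δ its misalignment. A turn of 30° halves that score even when no myosin is lost. In the early fly germband, alignment differences make twist mutants look further below normal embryos than they are in polarity strength. Unprojected amplitudes show no clear gap, although the normal ones briefly climb slightly faster. Not all laboratories obtain the same result, so anyone inferring recruitment from projected scores should examine amplitude, its rate of change and absolute misalignment in their own recordings.

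The class, however, will pool all junctions and use no axis. A junction contributes the same fluorescence and the same length whichever way it points, so alignment cannot enter the calculation in this way. The ordinary procedure applies.

1. Image both genotypes with identical laser power, exposure and depth, avoiding saturated pixels.
2. Select the same anatomical region at the stated time in every embryo.
3. Trace all junctions with a line of constant width, and subtract background from each pixel.
4. Calculate density as the sum of corrected fluorescence divided by the sum of junction lengths, counting each shared junction once.
5. Compare the genotype means and calculate a confidence interval for the difference. Each embryo is one replicate, because junctions within it are not independent.

Students should report the result as mean junctional myosin density, in fluorescence units per micrometre, and compare the genotypes on that number as planned.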